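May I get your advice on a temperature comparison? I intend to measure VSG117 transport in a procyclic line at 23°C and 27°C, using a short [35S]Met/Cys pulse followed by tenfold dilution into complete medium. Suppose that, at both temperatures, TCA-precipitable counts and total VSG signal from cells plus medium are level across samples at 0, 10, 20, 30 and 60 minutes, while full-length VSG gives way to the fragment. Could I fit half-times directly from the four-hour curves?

A hastily fitted half-time comes out too long when labeled VSG is still accumulating during the chase. That happens in procyclic Sec23/24 RNAi lines expressing VSG117, where dilution leaves the signal going up for around 30 minutes and obscures early precursor loss. Those lines need cycloheximide from the start of the chase, in control and silenced cultures alike.

The case you describe has level incorporated counts and level total VSG from time zero, at both temperatures. Your samples span the period when a rise would appear, and including the medium accounts for released protein. Dilution is therefore giving you a clean chase, as it can in some procyclic lines. A translation inhibitor would have nothing to correct and might disturb trafficking.

Quantify full-length VSG at each time and divide by the zero value for that temperature. If the decline is exponential, fit the fraction remaining to exp(−kt) and calculate the half-time as ln(2)/k. Compare the temperatures across independent labelings. Keep your dilution chase and fit the curves directly, early points included.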